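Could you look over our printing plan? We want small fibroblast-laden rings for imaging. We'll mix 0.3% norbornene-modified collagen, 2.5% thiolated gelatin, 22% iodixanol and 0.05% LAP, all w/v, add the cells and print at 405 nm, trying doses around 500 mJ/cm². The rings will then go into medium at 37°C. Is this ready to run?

I paused over the fact that your most plentiful solute is there only for the optics. At such levels, even feeble interactions can disturb the process an ingredient is supposed to assist. Strong phosphate buffer, for example, can leave bacteria unharmed by itself yet make organic acids far more inhibitory, possibly by raising ionic strength.

Iodixanol does have such an effect: as little as 3% can keep ordinary collagen liquid at 37°C until it is removed, so those gels should be set before it goes in. But that failure requires a gel that depends on fibril assembly. Yours forms when light triggers covalent bonding between norbornene and thiol groups, and this formulation cures with 22% iodixanol present.

Go ahead, then. Mix in the iodixanol from the start and run your 405 nm dose series as written.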